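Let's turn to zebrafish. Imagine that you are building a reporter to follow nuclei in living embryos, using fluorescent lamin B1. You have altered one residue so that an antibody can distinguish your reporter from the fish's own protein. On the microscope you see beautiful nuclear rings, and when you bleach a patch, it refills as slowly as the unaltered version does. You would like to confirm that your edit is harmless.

Remember that this protein has a greasy farnesyl tail. Stuck to the membrane, it could give you both the ring and the slow refill while barely polymerizing. So make edited and unedited versions with the CaaX cysteine switched to serine, and image and bleach all four, matching cell type, expression and compartment. Is the edited protein more mobile or more cytoplasmic than its unedited partner only when both lack the lipid? Then anchoring was probably hiding damage. The precedent is slim and comes from flies, so let that comparison decide for fish.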